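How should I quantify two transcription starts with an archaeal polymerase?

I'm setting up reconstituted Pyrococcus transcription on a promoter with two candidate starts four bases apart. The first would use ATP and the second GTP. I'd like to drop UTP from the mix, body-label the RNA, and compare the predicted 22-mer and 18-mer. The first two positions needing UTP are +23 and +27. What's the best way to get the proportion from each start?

The usual approach gives each band to one start, but it assumes that downstream RNA never grows to the upstream length. That assumption fails for respiratory syncytial virus polymerase copying naked RNA without UTP. The evidence covers just one enzyme and template, so treat it as something to check in yours. The likely cause there is passage through the first stop, although slippage could do it too. On your template, a downstream chain continuing to the second stop would be exactly 22 nucleotides long.

Set up two reactions that differ only in the tracer, one with your body label and one with γ-32P GTP to mark the downstream 5′ end. Don't treat with phosphatase. Include a lane with UTP to spot early termination and one with inactivated enzyme to spot background labeling.

Expose until downstream RNA in the 22-mer would be plain, judging by the body-label ratio. A labeled 22-mer could still include upstream RNA, so quote its apparent proportion as an upper limit. If it's clearly unlabeled, go ahead and count it as upstream.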